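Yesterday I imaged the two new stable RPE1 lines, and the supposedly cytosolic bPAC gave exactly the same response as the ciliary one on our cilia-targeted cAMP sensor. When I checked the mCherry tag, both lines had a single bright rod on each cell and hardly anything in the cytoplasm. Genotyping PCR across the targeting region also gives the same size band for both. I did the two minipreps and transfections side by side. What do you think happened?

Most likely both lines carry the ciliary construct. A single bright rod is what ciliary bPAC should look like, and the cytosolic version should give a shorter PCR product if your primers flank the targeting sequence. With the preps done side by side, the same colony or tube could easily have been used twice. A simple swap would still have left you one cytosolic line. Less likely, the source stock was already mislabelled, or one cell line was split into both flasks later.

The quickest way to find the step is to run the same PCR on both minipreps, both source plasmids, both lines, parental DNA and water. Check the bands against the predicted sizes, and send the minipreps for whole-plasmid sequencing. If both minipreps are ciliary but the sources differ, retransform from the cytosolic source and pick fresh colonies. If the source is also ciliary, get a verified stock or reclone. If the minipreps are correct, the mistake came at transfection or in culture, so genotype your earliest frozen vial, which may save you remaking the line.

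Sequence the PCR products from the cells too, to confirm what integrated. If the cytosolic line really lacks the targeting sequence, image mCherry in cells without the sensor and in sensor-only cells, since bleed-through from a ciliary sensor could produce a rod. That wouldn't explain the matching bands, though.

For now, keep the suspect line out of experiments and don't treat yesterday's data as a comparison of compartments. When you remake it, use sequenced DNA, handle it separately, and look for diffuse mCherry a day or two after transfection, before committing to selection. Check again after 24 to 48 hours of serum starvation, with an ARL13B co-stain.

Even the correct cytosolic line may activate your ciliary sensor, because cAMP diffuses into the cilium. Confirm identity by localisation and genotype, then compare the lines over a range of low light doses, since saturation can hide differences.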